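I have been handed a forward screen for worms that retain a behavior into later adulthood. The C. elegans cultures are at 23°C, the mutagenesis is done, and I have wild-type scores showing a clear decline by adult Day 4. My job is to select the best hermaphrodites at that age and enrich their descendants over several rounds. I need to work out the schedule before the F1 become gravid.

I should give the F2 one day of FUdR as they enter adulthood, then mate the selected animals with young males. Their self-sperm will be mostly gone by selection. My instinct is to keep a DNA synthesis inhibitor away from anything I must breed, but a short exposure followed by withdrawal can yield more late offspring than males alone.

I will count the bleaching of the F1 as hour zero and start the eggs on drug-free NGM. At hour 48, the worms go onto 25 µM FUdR. At hour 72, I wash them onto seeded plates without it. I must not leave them on the drug as I would for a lifespan assay. At hour 144, I select without azide, pool the winners, and add unmutagenized Day 1 males. The next pulse and selection fall on their F2, when recessive alleles can be homozygous again.

The evidence is slim and the mechanism unknown, so I will first try pulsed and untreated wild type, each with and without males. Viable offspring per mother and the fraction breeding will tell me how many to collect.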